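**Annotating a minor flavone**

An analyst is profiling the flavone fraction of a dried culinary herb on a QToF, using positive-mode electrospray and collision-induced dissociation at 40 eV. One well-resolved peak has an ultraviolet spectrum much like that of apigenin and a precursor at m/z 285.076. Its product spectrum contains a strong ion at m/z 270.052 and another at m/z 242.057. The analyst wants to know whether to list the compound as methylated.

Begin by subtracting the masses. The first gap, about 15.024 Da, matches a methyl radical (15.0235 Da), and the second, about 27.995 Da, matches carbon monoxide.

What a methyl loss means depends on the skeleton. Pyrroloiminoquinone alkaloids can expel •CH₃ and CH₄ at this energy without having a methyl group, apparently because their core rearranges. For them, methylation must be assigned from precursor formulas together with shifted core fragments, or from reference spectra. This compound is a flavone and has no such core. Methyl radical loss from protonated methoxyflavones is a well-established cleavage, so the ordinary interpretation applies.

The precursor fits C₁₆H₁₃O₅⁺, calculated at m/z 285.0757, as expected for a protonated flavone with two hydroxyl groups and one methoxy group. Successive losses of •CH₃ and CO are typical of such compounds. The analyst should therefore list the peak as a putative dihydroxymethoxyflavone. Several positional isomers share this formula, so naming a particular one requires NMR or a standard with matching retention time and spectrum.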